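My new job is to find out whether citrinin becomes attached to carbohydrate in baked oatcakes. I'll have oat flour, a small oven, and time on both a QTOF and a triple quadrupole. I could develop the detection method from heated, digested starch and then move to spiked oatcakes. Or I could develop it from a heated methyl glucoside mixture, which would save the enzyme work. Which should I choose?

Whichever mixture I start with will define what the final assay can see. If a convenient imitation reacts differently from the real thing, a targeted method inherits the difference and stays blind to products that it was never told about.

Methyl glucoside would be my imitation, and it's a bad one for citrinin. The toxin degrades in it, but almost nothing identifiable as a conjugate results. There's no explanation for that, and I couldn't have guessed it from the structures. I'd have nothing useful to tune on, and might report that oatcakes contain no bound toxin.

So I'll start with 100 mg soluble starch and 200 µg citrinin, dried and heated at 140 °C for an hour. Digestion takes 2 mL water, 100 µL heat-stable α-amylase and 30 minutes at 95 °C. As the intact ester barely registers, I'll find the products that have shed water and CO₂, m/z 369.154 and its glucose homologues, and build transitions for 369.

That conjugate can form in biscuits, but in oatcakes I can only suspect it. To check, I'll digest 1 g of spiked and unspiked oatcake, each in 4 mL acetate buffer (50 mM, pH 4.9), with 200 µL amylase, then 1 mg amyloglucosidase overnight at 55 °C, and compare their 369 signals.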